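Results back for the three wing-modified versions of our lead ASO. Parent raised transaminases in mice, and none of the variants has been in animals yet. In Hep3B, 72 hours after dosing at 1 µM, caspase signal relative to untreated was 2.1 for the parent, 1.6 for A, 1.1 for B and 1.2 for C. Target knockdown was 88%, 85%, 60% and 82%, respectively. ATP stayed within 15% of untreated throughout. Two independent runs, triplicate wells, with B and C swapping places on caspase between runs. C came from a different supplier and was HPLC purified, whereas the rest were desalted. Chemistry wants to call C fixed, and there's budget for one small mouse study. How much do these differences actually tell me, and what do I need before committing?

C is your best candidate, but these data don't show that it's fixed. B and C are indistinguishable on caspase, and B's weaker knockdown means it may simply be less active. A is at most a partial improvement. With two runs, one dose and only a twofold window, the ranking is provisional, and flat ATP adds little because the toxic parent left it flat too.

The main confounder is that C differs in supplier and purification as well as design. Impurities could be raising the other signals, or the true doses could differ. I'd get at least the parent and C from one supplier, purified identically and exchanged into the sodium salt, then check identity and purity by LC-MS, concentration by A260, and endotoxin.

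Next, widen the window. Glucose lets hepatoma cells tolerate mitochondrial injury, which can mask LNA gapmer toxicity. If that's your chemistry, try up to 3 µM for two to five days in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added calcium chloride for uptake. The benefit in Hep3B is uncertain, so check that untreated cells stay healthy and the parent separates from a known tolerated oligo. Transfecting at roughly 0.1 to 100 nM and reading caspase at 24 hours is another option.

Then run three independent dose responses with the tolerated oligo alongside. Compare toxicity at matched knockdown, and include mouse cells, ideally primary hepatocytes, since Hep3B can miss mouse off-targets.

If C still separates, spend the study on saline, the parent at its known toxic dose, and C at that dose and two to three times higher, with about five mice per group. Measure ALT, AST, liver weight and histology, plus liver knockdown if C matches the mouse target. Freeze liver for oligo levels, so you can distinguish better tolerability from lower exposure.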